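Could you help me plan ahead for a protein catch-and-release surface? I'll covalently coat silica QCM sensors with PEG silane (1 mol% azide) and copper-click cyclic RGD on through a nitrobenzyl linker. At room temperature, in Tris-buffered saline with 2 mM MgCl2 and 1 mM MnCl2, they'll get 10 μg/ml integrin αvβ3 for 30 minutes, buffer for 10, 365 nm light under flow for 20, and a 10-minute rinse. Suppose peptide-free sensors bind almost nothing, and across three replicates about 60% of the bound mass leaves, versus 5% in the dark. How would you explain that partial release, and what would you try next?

The blank sensors indicate that capture depends on RGD, and the dark control shows that release depends on light. Could the light be stripping the coating itself? That is very unlikely, since covalently anchored PEG and the protein barely absorb at 365 nm, whereas the nitrobenzyl group does. Nitrobenzyl photolysis is inefficient, though, and 60% in 20 minutes would fit a half-life of roughly 15 minutes. Some captured integrin may also form secondary surface contacts.

I would read this as linker cleavage, probably incomplete. Next, vary the light dose, measuring after the lamp-off rinse. First-order cleavage predicts roughly 85% release at 40 minutes. If release plateaus near 60%, try denser PEG to reduce sticking.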